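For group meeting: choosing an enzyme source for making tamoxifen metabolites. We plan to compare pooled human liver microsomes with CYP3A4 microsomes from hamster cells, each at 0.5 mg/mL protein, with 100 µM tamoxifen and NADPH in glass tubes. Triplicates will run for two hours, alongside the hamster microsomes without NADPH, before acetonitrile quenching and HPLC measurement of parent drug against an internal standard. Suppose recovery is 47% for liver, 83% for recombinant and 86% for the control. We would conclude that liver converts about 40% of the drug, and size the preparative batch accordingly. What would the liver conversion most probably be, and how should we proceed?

Where does 40% come from? It is the gap between 86% and 47%. That subtraction assumes liver and hamster microsomes give back unreacted tamoxifen equally well. Nothing here tests that, because only the hamster preparation runs without NADPH.

Is the implied rate believable? Losing 40 µM in two hours at 0.5 mg/mL means about 0.67 nmol per minute per mg, sustained throughout. That looks high to me for tamoxifen. Microsomes lose activity over two hours, and tamoxifen can inactivate CYP3A4. Liver does have other P450s and flavin monooxygenase, so it could beat the recombinant enzyme. Still, a generous working guess of 0.1 to 0.3 nmol per minute per mg gives only 6 to 18% conversion.

Where else could the drug go? Tamoxifen is a very greasy amine, and it can stick to glass. But the tubes are the same throughout, and the control loses only 14%. Evaporation and injection errors should be covered by the internal standard. What about the microsomes themselves? They are membranes that soak up tamoxifen, and equal protein does not mean equal lipid or equal binding. Acetonitrile should release much of the drug, but it also makes a pellet that can carry some down. A standard added at the quench may not track that loss. HPLC would score the missing parent as metabolism.

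So I expect true liver conversion to be well below 40%, probably around 10 to 20% and possibly less. I am fairly confident that 40% is unsupported, but much less sure of my replacement figure.

I would hold the preparative batch and repeat the small liver incubation with two changes. Add liver microsomes without NADPH, processed identically. Then quantify the products against standards, especially N-desmethyltamoxifen, the N-oxide and 4-hydroxytamoxifen. Choose the enzyme source and size the batch from the product actually formed.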